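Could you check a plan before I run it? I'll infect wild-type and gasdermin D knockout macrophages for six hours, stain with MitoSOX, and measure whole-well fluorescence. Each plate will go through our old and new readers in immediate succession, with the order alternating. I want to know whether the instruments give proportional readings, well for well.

One of your groups will be injured in a way that removes signal, which ordinarily leaves its worst-affected cells unrepresented. Cisplatin does something comparable in cultured inner ear tissue, fading a marker until surviving hair cells are missed. Here, wild-type macrophages can burst, understating their mitochondrial ROS. To compare genotypes, you would run with and without 5 mM glycine, which prevents rupture but spares gasdermin pores, and confirm matched lactate dehydrogenase release.

For that loss to mislead, however, it must differ between the things being compared. You are comparing each well with itself. A cell that burst during infection is missing on both instruments, and alternating the order balances any drift between reads.

Go ahead without glycine. Subtract each reader's blanks and plot the paired values.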